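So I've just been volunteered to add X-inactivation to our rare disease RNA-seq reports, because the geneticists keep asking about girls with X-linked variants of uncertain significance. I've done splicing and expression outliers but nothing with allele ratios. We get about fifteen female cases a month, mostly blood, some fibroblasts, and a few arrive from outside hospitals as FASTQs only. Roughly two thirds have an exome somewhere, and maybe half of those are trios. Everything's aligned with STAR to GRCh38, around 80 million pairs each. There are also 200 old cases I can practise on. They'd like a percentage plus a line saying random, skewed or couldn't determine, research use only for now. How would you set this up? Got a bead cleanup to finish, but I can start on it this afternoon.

I'd count alleles at heterozygous X-linked SNPs and fit one skew value per sample. Take sites from the exome where available (genotype quality at least 30, depth at least 20), rerun STAR with WASP filtering, keep passing reads, mark duplicates and run GATK ASEReadCounter. Exclude pseudoautosomal regions, known escape genes, XIST and poorly mappable sites. Start with 20 RNA reads per site and the best-covered SNP per gene.

Fit a beta-binomial model that allows either allele to be on the favoured X, because simply taking the larger fraction makes balanced samples look skewed. For trios, phase by parent, which also tells you whose X is active. Without an exome, call common SNPs from the RNA, but beware that complete skewing makes heterozygotes look homozygous. Very few heterozygous X sites alongside normal autosomal numbers should trigger "couldn't determine, possible extreme skew, DNA needed".

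For every sample, run the same calling, filtering and fit on chromosomes 7 and 8, the closest to the X in size. Contamination or chimerism can mimic skew even with a tight confidence interval, especially with RNA-called SNPs. If either autosome reaches 60:40, withhold the percentage and report "couldn't determine, autosomal imbalance". That cutoff is empirical, so check it against the baseline in your old cases.

Otherwise, report the percentage with its confidence interval, tissue and gene count. I'd start with skewed at 80:20 or above, noting 90:10 as extreme, and random below that. Use couldn't determine for fewer than ten informative genes or an interval spanning 80%. Add the variant's own allele counts when covered, since the geneticists will want to know which copy is active, though nonsense-mediated decay can distort these. Note that blood skew increases with age, fibroblast cultures can become clonal, and neither result alone classifies a variant.

This afternoon, run ten old trio cases, confirming that RNA and exome match, then hide the parents and finally the exome to see how each fallback performs. Extend to all 200 to tune the cutoffs and drop genes that stay biallelic in skewed samples. Put outside FASTQs through the same pipeline, with sex and contamination checks. Before reporting, compare about 20 cases across the range with the androgen receptor methylation assay, which is also your fallback for unresolved cases with DNA available.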